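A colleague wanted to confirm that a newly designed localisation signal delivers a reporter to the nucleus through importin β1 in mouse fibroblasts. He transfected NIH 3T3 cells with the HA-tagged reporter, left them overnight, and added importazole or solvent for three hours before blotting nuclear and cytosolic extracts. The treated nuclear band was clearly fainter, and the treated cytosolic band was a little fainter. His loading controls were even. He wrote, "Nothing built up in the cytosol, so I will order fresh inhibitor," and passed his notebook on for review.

This blot gives no reason to discard the inhibitor. His reading assumes a fixed supply of reporter, so that whatever the nucleus loses must turn up outside it. Yet importazole can reduce the amount of a transiently expressed protein within three hours, and the cytosolic band can then fade even while import is blocked. Attributing all the nuclear loss to import would also be unsafe. He needs to show that the nucleus loses more than the general decline explains.

The repeat should run as follows.

1. Transfect parallel dishes with a non-nuclear protein carrying the same HA tag and promoter. This is the main omission, because it shows what the drug does to a protein that needs no import.
2. Give both constructs drug and solvent, and save some whole lysate before separating the fractions.
3. Probe both fractions for lamin and GAPDH to confirm their purity.
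4. Calculate N as nuclear HA over lamin, and C as cytosolic HA over GAPDH. These long-lived markers correct for loading but may stay level while the reporter declines.
5. Estimate the general decline from the control's cytosolic change, and take its nuclear signal as background.
6. Calculate R = (N_drug / N_solvent) / (C_drug / C_solvent) in each of at least three independent experiments. Do not trust it if the reporter's nuclear signal approaches background.
7. Conclude that import is impaired only if R is consistently below one and the control has no comparable nuclear loss. Matching proportional losses point to lower abundance alone.
8. Blot the saved lysates for both constructs, since their turnover may respond differently. After a steep drop, check viability and use less drug or less time.
9. Support a positive result by co-immunoprecipitating importin β1 and imaging a mutant that binds it poorly.

The decline is documented for only a few related proteins in HeLa cells, and findings elsewhere are mixed. His own lysates will tell him whether it occurs in these fibroblasts.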